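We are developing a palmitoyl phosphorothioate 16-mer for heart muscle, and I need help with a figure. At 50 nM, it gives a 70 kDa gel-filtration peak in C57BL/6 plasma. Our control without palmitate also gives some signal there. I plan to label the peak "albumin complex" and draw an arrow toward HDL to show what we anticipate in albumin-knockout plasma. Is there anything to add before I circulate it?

Your lipid-free control appears in the same window, which points to backbone binding. Label the peak by size only, and leave out the arrow. Histidine-rich glycoprotein elutes thereabouts and binds tightly enough that it could keep the conjugate there without albumin. Determine Kd for it, albumin, transferrin, HDL and LDL, then order them by molar site concentration over Kd in each genotype. A protein ten times scarcer than HDL but a hundred times tighter carries about ten times more. Its role here is unproven, so use depletion followed by add-back before naming it.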